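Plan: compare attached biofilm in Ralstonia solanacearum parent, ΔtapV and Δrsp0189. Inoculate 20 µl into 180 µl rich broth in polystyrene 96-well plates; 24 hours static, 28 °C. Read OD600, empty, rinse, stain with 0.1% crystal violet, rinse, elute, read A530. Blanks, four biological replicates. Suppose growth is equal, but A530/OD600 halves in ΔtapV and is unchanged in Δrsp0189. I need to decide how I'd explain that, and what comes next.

Let's follow one well through the procedure. The broth supports growth and also extracellular polysaccharide production, while crystal violet binds both cells and matrix. Could we be seeing less dye per cell? Possibly, but Ralstonia's polysaccharide is largely loose slime that rinses away, and losing retained matrix would still mean less attached material. Blanks cover dye held by the plastic, and A530, although below the dye's peak, scales with concentration in every strain.

Next come emptying and rinsing. This aerobe tends to gather near the air-liquid boundary, and fragile films can wash off. If ΔtapV detaches more easily, that is a real attachment phenotype on polystyrene, though we couldn't distinguish poor initial adhesion from poor retention. We should rinse consistently and make sure stain and eluent cover the ring.

Finally, clumps and surface films can distort OD600. To explain the result, they would need to inflate the mutant's reading roughly twofold. With equal growth and similar readings, the difference must lie in the retained dye.

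So we would read this as tapV promoting attached biofilm under these conditions, with its loss roughly halving it, and rsp0189 making no detectable contribution. Defective type IV pilus function is a reasonable hypothesis, which this assay alone cannot establish. Next we would complement ΔtapV in single copy, include a pilA mutant, and measure twitching and surface pili. An early attachment time course, with microscopy before and after rinsing, would show whether cells fail to stick or fail to stay.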